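When you find a molecule on a cell, how do you know that the cell made it?

Immunologists measure antibody secretion by seating single cells in tiny open cups that capture their output. During loading, all the cups share one liquid. Antibody from active cells drifts into other cups, and cells that secrete none score positive, unless a soluble blocker intercepts the strays.

Natural killer cells pose a related problem. Cultured with activated T cells, they pick up the T cell marker CD3 by contact. A counting rule that rejects everything carrying CD3 then discards real killer cells. In both cases, the signal has changed address before anyone reads it.

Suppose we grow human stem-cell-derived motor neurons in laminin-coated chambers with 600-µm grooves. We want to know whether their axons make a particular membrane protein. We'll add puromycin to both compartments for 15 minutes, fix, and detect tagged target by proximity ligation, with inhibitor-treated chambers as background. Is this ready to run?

Again a prolific source stays connected to the place we measure, and whatever travels between them will be credited to the recipient. The cell body is our secreting cell, and the axon is the neighbouring cup. Crossing takes under 0.7 µm/s, which fast transport can manage. We may therefore overestimate axonal synthesis, and the inhibitor won't warn us, since it silences both sources.

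In rat cortical neurons, puromycin given only to cell bodies can yield axonal signal across 750 µm within 15 minutes. The route is unknown, and in motor neurons this remains a suspicion, but distance and brevity aren't proof. We can't rely on intercepting material inside an axon, so change where the label goes. Give puromycin only to axons, keeping their fluid volume lower, and confirm that cell bodies stay blank. In sister chambers, label only the somatic side, now at the lower volume, and count the axonal puncta to measure crossover.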